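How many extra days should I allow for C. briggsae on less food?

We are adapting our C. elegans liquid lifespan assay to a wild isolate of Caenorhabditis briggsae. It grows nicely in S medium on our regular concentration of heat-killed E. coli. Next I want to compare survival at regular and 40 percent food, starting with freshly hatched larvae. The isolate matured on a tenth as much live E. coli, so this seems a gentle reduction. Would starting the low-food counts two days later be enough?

No fixed delay is safe, because those larvae might not mature at all. In C. elegans, a heat-killed ration that supports normal growth can be so near the minimum that halving it causes dauer arrest. Live bacteria can have a margin of a few dozenfold, probably because they retain nutrients that heat destroys. Your experience with live food therefore says little about this reduction.

The best fix is to let all the animals grow up on your regular concentration. Wash them as young adults, then divide them between regular and 40 percent food. Both groups start together, and you have no delay to estimate. Should you rear them on live cells instead, plate some of the washed sample to check for carryover.

If you specifically need underfed larvae, calibrate first. The narrow margin is only sparsely documented in C. elegans, and your species and starting concentration may behave differently.

1. Settle on one heating temperature, heating time, storage routine and number of worms per milliliter.
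2. Using the batch intended for the assay, start L1s at 200, 100, 75, 50, 40 and 25 percent. Run the same series with live cells to see what heating contributes.
3. Count adults as a fraction of all animals daily for roughly a week.
4. Watch for slender, dark, non-pumping larvae. Expose a sample to 1 percent SDS, which dauers survive.
5. Pick a ration that lets almost everyone mature, and take your dates from its observed timing. If 40 percent fails, use a milder cut, a richer baseline or adults only. Do not collect the few that made it, since they are a selected subset.
6. Verify adulthood in both groups before scoring, and repeat the check with each food batch.

I would avoid adding peptone as a rescue, since it can itself shorten worm lifespan.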